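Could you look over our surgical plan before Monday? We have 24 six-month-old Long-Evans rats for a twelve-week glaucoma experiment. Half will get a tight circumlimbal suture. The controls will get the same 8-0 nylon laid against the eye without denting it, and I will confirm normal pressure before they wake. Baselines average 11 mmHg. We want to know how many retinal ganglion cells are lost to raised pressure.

Change the control surgery. Nylon lying against the eye can cause lasting hypertension three to five weeks later, even at this age, which would make your cell loss look too small. Leave control loops slack enough to show gaps above the conjunctiva once the knot is finished, and retie any that sit flush, even if forceps slide underneath. Your reading on the table cannot detect a delayed rise, so measure all rats weekly, awake and at the same hour. Commit now to accepting only controls with at least 80% of readings under 20 mmHg, and report those you drop.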